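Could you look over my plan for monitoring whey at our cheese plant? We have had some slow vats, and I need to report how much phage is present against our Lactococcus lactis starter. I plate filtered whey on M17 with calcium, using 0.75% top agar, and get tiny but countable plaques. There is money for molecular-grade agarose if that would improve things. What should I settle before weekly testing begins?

A report based on those plates could make your whey look several times cleaner than it is. Stiff top agar can suppress both plaque size and number. Save your money, too, since dilute agarose can yield fewer plaques than equally dilute agar, at half the width or less.

Move to 0.3% bacteriological agar (3 g/L) on a 1.5% base. Starter phages may respond differently from others, so test your own whey first.

Run one set of dilutions through 0.2%, 0.3% and 0.5% agar, with duplicate plates and three independent runs. Match the starter density, overlay volume and incubation throughout. Give plates 30 minutes on a level bench near 20 °C, longer at 0.2%, and keep fragile ones lid-up.

Photograph them with a ruler, then work out PFU/mL = plaques / (mL plated × dilution). Above all, look for the concentration below which log titers stop climbing. Adopt the softest gel in that range that sets dependably with distinct plaques. Use it every week, and begin a fresh trend chart.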